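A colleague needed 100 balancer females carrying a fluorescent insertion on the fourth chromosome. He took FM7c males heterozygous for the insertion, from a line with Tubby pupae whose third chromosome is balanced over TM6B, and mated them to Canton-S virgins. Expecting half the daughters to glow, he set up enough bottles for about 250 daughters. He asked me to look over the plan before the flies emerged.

His plan is sound. Bar, Tubby and a fourth-chromosome marker in one cross are a reason to read the genotype closely, because the Tubby-marked X balancer FM7-A is an X;4 translocation. Its males depend on an unmarked fourth carrying their X tip and rDNA. Daughters who inherit the other, marked fourth are short of one tip and can fall well below half of the total.

Here, however, the X balancer is FM7c, and Tubby comes from TM6B on the third chromosome. The evidence for the translocation does not implicate other FM7 balancers. These fathers have their X tip on the X, so a daughter receives it whichever fourth she inherits.

The ordinary calculation therefore holds. All regular daughters receive FM7c, and about half receive the insertion. Collecting 100 takes about 200 daughters, and his 250 should provide about 125, which leaves a sensible margin for chance and handling losses. I told him to keep the bottles as they were and start collecting on schedule.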